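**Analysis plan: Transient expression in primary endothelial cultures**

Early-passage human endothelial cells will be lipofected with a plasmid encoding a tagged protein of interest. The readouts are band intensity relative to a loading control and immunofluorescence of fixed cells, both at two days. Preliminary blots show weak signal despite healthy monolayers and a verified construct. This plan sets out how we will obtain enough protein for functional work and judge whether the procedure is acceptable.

**Rationale.** Optimizing delivery alone ignores a second probable barrier, the cells' innate response to foreign DNA. Blocking its kinases, TBK1 and IKKε, with MRT67307 should yield approximately four to five times as much protein.

**Procedure.** Cultures at 80–90% confluence in full growth medium will receive 5 µM MRT67307, followed at once by complexes carrying 2.5 µg plasmid per million cells. To limit toxicity, complexes will be rinsed off by hour 4. **The new medium will again contain 5 µM inhibitor**, as the benefit depends on continued exposure. Washout at hour 24 will leave one drug-free day before sampling at hour 48.

**Acceptance.** For each donor, we will cross 0–5 µM inhibitor with the starting DNA dose and twice that dose, retaining the lowest adequate combination. Blots must exceed inhibitor-free transfections, and the protein must show normal localization and stimulus responses. Empty-vector cultures will undergo the same exposures. Because effects on viability and the transfected fraction are not established, we will measure both. Inflammation, autophagy or metabolism assays will first require evidence of pathway recovery.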